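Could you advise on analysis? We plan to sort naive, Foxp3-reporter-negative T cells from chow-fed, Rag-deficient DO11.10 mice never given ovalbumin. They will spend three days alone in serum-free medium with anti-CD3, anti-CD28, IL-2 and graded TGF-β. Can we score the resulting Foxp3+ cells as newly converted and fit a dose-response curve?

Calling cells new assumes that nothing else has already converted them, and an environment can deliver a stimulus that you never gave. These mice can have higher intestinal Treg percentages than wild type, with none in the thymus and few in the spleen, probably through food or microbial antigen. That background varies with diet and looks thymic by Helios, Neuropilin-1 and demethylation. Reports conflict, so in whole-animal work you should check each tissue and diet.

To mislead you, however, it needs either existing Tregs or continuing contact with gut antigen. Your sort excludes the first, and your wells lack the second. Score the cells as converted and fit the curve as usual, treating independent sorts as replicates.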